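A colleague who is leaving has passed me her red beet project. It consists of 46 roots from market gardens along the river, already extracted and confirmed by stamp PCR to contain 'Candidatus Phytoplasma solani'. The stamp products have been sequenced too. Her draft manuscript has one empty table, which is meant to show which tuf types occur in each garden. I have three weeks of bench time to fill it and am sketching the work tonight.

Ordinarily I would run Tuf1f/Tuf1r, nest with fTufAy/rTufAy and cut with HpaII, but that can leave about half of infected beets untyped, perhaps more in red beet. It also hides tuf-d among the tuf-b calls.

So my first gel will only sort the tubes. Strong 940 bp products move on. For everything else I go back to the root DNA and switch to fusAF1/tufBR1, with fusAF2/tufBR1 as the second round. I expect that to fill most gaps. Little is known about red beet, and the failures are unexplained, so I would want to try a subset before dropping the old primers altogether.

Week two is for parallel digests, TaiI at 65°C and HpaII at 37°C, read on 8% polyacrylamide against all three reference types amplified the same way.

Week three is for sequencing representative genotypes and random roots per garden, splitting b1 from b2, and querying any tuf-d whose stamp is not STOL. Her table will show which primers worked and will include roots with stamp data only.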